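When does a bigger signal mean a bigger unit?

Light scattering can make purified gene-delivery particles seem several times their true diameter. They cling together, probably through surface sugars, once purification removes the serum proteins that kept them apart, and the instrument sizes the clump.

At overexcitable fly synapses, spontaneous voltage blips exaggerate the effect of one transmitter packet, probably because several are released at once. Dividing a stimulated response by the average blip then yields too few packets.

Both measurements credit an individual with a group's properties.

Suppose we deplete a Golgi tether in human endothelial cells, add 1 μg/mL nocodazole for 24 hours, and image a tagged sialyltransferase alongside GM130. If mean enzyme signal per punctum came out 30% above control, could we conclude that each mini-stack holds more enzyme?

Here too, the observed object may contain several units.

| Case | Observed | Unit |
|---|---|---|
| Scattering | Clump | Particle |
| Synapse | Blip | Packet |
| Golgi | Punctum | Mini-stack |

More pairing alone could produce the rise, so the conclusion would be premature. About half of endothelial puncta can be dimers, overstating per-stack content 1.5-fold, although laboratories differ and you must check yours.

Measure deconvolved GM130 lengths. Divide each by the single-stack length, initially 0.6 μm, and round to at least one. Verify that unit and some pairs by electron microscopy in both conditions. Then divide each cell's summed enzyme signal by its summed stacks, report dimer fractions, and see whether the rise survives.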